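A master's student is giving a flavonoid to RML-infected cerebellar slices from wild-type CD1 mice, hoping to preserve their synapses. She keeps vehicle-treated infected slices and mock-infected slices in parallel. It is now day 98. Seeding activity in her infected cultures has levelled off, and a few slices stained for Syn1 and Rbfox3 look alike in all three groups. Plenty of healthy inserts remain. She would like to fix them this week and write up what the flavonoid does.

**1. Can she conclude that the flavonoid fails to protect?**

No. Her untreated infected slices show no loss relative to mocks, so there is nothing yet to prevent. This is expected. Wild-type slices follow roughly the live mouse's timetable, with prion load levelling off near week 11 and detectable damage following some nine to ten weeks later.

**2. What should she do with the remaining inserts?**

She should keep dosing and divide most of them between days 140 and 168, making day 168 the primary comparison. Good cultures survive that long. Ten more weeks of three 1 mL changes require 30 mL of medium per insert, plus overage. The dates rest on limited evidence, so a small day 112 harvest is a useful check for earlier loss.

**3. How should she judge the final harvest?**

She should measure Syn1 and Rbfox3 area in granule layer confocal projections, averaging three fields per slice. Only if vehicle-treated infected slices fall below age-matched mocks can she assess protection. Otherwise, the experiment is inconclusive.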